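Dear colleague,

Clearing spare primers from a DNA copying reaction ought to be simple: cool it and add an enzyme that digests single strands. But the copying enzyme, Dpo4, is still working, and turns paired primers into resistant double strands. Unless it is removed beforehand, the cleanup comes too late.

I mention this because a mixture stays active even when we regard a step as finished. That brings me to your plan.

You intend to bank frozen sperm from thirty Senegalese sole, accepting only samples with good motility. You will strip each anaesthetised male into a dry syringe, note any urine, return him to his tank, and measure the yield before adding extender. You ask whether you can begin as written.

While you tend the fish, your sample sits with its ingredients free to interact, and whatever they use up is gone. Urine is your leftover enzyme, probably activating sperm before you want them to swim. Those minutes cost motility and storage life, so you could reject valuable males.

Since urine, unlike Dpo4, can't practically be excluded, make one change before starting. Fill each syringe beforehand with modified Leibovitz extender, four times the yield you expect. Take the milt directly into it, including drops with urine, and mix gently. Then return the fish, subtract the preload to get the yield, top up to 4:1, and chill the sample for prompt assessment.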